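The cells you fail to hit can cover for the ones you do.

Give a dish of mast cells a gene that boosts secretion, and perhaps half take it up. You collect fluid from all of them, so the ordinary output of the others waters down your effect.

Or electroporate DNA from a cavity in the adult mouse brain, hoping to reach stem cells. Almost none of those that grow into spheres in culture receive it, probably because you mostly reach the lining. Either way, a feeble result reflects who was reached.

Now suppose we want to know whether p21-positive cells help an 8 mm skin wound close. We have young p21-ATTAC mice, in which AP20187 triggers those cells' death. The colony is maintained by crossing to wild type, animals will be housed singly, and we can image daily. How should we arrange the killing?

Again we're reading one outcome from many cells, so any we spare will dilute it. Partial killing gives us the mast cell dish. Mistimed killing resembles the brain, where we miss the very cells we want. Both would tempt us to say they do nothing.

Our carriers have one transgene copy. A single 2 mg/kg dose can fail in such mice yet slow healing in homozygotes, which probably make more caspase. So breed homozygotes. Inject shortly before wounding, because stockpiled mRNA can become p21 protein in about 90 minutes. Results are mixed across labs, so check dermal depletion by protein staining at 24 hours, and judge closure over the first three days.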